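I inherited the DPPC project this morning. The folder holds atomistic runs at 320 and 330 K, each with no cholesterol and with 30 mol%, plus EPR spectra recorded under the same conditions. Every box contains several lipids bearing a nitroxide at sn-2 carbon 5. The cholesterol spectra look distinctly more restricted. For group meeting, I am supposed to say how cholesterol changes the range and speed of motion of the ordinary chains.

A rushed answer would give the ordinary chains the label's slowdown, which could be about twofold. In simulated fluid DPPC, I should instead expect the upper chain to become much more ordered while keeping roughly the same effective correlation time. Nor can I get that time from the order using a cone model with fixed diffusion. It would predict faster relaxation in the narrower cone, missing the slower diffusion that offsets it. Above all, then, I need to fit order and time separately for the host itself.

First I need comparable axes. For the nitroxide, I will normalise the cross product of its two N–C bonds. For unlabelled DPPC, I will do likewise with the two C–H bonds at sn-2 carbon 5. A lone C–H bond reports different motion and could suggest a speed-up.

Next I will compute C(t) = ⟨P2(u(0)·u(t))⟩ for each axis, where P2(x) = (3x² − 1)/2, averaging over molecules and starting times.

Then I will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². My order parameter is S, and my effective time is wτ1 + (1 − w)τ2. If a curve has not flattened, I need a longer run.

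I will set probe beside host for all four conditions. Their order may be similar, but the probe will probably be several times slower, with cholesterol widening the gap. One conversion factor will not serve.

Finally, I will predict spectra, adding probes until the line shape settles, and compare them with the recordings. That tests only the probe. The host needs separate evidence, such as NMR relaxation.

Other groups have had mixed results, so I must check this pattern in our runs. I will not extend it to gel phases or to chain-end or cholestane labels, and I will not present hydrogen bonding to cholesterol as an established cause.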